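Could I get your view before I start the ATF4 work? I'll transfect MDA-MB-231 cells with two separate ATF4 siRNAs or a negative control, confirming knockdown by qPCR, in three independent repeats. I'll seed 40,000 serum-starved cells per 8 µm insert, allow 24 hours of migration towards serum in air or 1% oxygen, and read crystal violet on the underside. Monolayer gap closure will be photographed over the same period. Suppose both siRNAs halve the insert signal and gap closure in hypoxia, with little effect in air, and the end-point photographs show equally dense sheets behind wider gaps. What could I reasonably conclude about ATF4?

You could reasonably conclude that ATF4 is needed for full migration of MDA-MB-231 cells in hypoxia, and is largely dispensable for it in air under these conditions.

My first thought is survival, since ATF4 helps cells cope with stress, and dead cells would neither cross a membrane nor close a gap. But to halve the insert signal that way, you would need to lose something like half the cells within 24 hours. Loss on that scale should leave the monolayers thinned or patchy, with rounded and detached cells. Your sheets would be equally dense behind the wider gaps, after the same time at the same oxygen level, so death is a poor explanation. The cells are still there and have covered less ground. Slower division is also unlikely to account for a halving, because these cells manage roughly one doubling at most in that time, and serum-starved cells fewer.

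The rest of the design holds together. Two separate siRNAs giving the same result make an off-target effect unlikely, and qPCR confirms that they hit the transcript. The inserts and gap closure measure movement in different ways and agree, while the small effect in air argues against general transfection toxicity or a basic motility defect.

I would plot all three repeats, test the interaction between siRNA and oxygen level, and report that ATF4 knockdown reduces migration by about half at 1% oxygen, with the monolayer photographs alongside.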